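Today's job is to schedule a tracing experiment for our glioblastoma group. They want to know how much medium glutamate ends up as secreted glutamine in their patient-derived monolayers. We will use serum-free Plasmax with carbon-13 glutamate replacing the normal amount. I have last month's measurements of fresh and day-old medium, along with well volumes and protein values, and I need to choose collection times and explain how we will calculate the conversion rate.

The usual plan would take uptake from the day-old medium and label overnight, but that assumes the tracer lasts. These cells can clear the roughly 100 µM provided in about 3 hours. My overnight labelling would then be a short pulse followed by an accidental 21-hour chase, and the calculated tracer influx would be about eightfold too low, or worse.

Other groups have had mixed results, so I need an unlabelled pilot on our own cells before spending any tracer.

First, I will keep our planned density and volume and collect medium at 0, 0.5, 1, 2, 3, 6 and 24 hours. Cell-free wells will follow the same schedule. I will measure glutamine too, although secretion alone cannot show where its carbon came from.

Second, I will look at last month's endpoints. Any at the assay floor tell me only that the cells used what they were given, so those rates are lower bounds.

Third, I will fit the initial, roughly linear fall and correct it for cell-free drift. Uptake in nmol per hour per mg is that fall in µM per hour, multiplied by mL in the well, divided by mg of protein.

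Fourth, I will divide the starting concentration by the hourly fall to estimate how long the tracer will last. If the fall were 40 µM per hour, I would have about 2.5 hours. Doubling the medium per cell should roughly double that.

Fifth, I will confirm that several fitted points are well clear of the detection limit and that the slope survives dropping the last one. If either check fails, I will repeat with earlier samples or more medium.

The tracer collections then belong inside that window, provisionally at 0.5, 1 and 2 hours. I will compare labelled glutamine appearance with labelled glutamate loss over those same intervals, and treat any overnight sample as a cumulative outcome only.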